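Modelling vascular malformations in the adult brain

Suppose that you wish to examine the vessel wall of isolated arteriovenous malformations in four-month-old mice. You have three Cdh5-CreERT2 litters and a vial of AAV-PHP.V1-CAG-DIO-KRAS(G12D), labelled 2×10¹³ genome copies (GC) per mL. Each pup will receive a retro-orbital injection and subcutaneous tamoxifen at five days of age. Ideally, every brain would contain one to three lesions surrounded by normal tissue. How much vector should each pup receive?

Let the desired lesion count set the dose: multiply it by roughly 1.6×10⁷ GC. For two lesions and survival into adulthood, give **about 3×10⁷ GC**. Scaling down from ordinary gene delivery misleads, because those doses seek widespread transduction, while a malformation needs only a rare initiating event. Even a modest-looking 1×10⁹ GC produces nearly 60 lesions and shortens survival. The conversion is approximate, rests on sparse evidence and applies only to this system and age. Check your lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, and expect some brains to have no lesion.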